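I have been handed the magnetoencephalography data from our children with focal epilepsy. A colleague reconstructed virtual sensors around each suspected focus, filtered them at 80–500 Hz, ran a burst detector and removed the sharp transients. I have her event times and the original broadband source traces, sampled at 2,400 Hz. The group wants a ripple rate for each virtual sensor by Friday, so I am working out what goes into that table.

If I simply totaled her detections, I would probably count some gamma as ripples. Brief bursts spread across frequencies, so a strong one at 70 Hz can get past a steep filter, and spike removal will spare it. Intracranially, this can account for around a fifth of events; I must measure our own share. I will compute each event's spectrum from the unfiltered trace at its envelope maximum and, with mains interference handled, find the peak between 60 and 500 Hz. Anything peaking under 80 Hz gets its own gamma column.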